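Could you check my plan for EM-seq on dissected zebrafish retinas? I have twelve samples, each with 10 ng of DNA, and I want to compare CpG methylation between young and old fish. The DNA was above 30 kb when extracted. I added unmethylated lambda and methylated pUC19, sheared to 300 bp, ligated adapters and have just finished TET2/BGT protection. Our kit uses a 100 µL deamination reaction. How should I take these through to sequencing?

Use the standard denaturation, 20% formamide at 85 °C.

That step deserves reconsidering when scarce DNA must amplify as fragments of 5–10 kb. One break between the adapters loses a strand, and heat damage is the likely reason such libraries do better in about 67% formamide at 80 °C. You sheared to 300 bp, however, so each insert is a small target for breakage, whatever its length at extraction. The altered conditions have no demonstrated benefit for short-read libraries.

Proceed as follows.

1. Clean up the protected DNA with beads as the kit directs, and recover 16 µL of eluate. Avoid carrying beads over.
2. Preheat the cycler to 85 °C with the heated lid on. Add 4 µL formamide to each sample, mix and incubate for 10 minutes.
3. Move the tubes straight to ice so that the strands stay apart. APOBEC needs single-stranded DNA.
4. Add the kit's deamination reagents and water to reach 100 µL, and incubate at 37 °C for 3 hours.
5. Purify with beads, then amplify with index primers and the kit's uracil-tolerant polymerase. Use the cycle number recommended for 10 ng.
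6. Clean up the PCR, check the size distribution and concentration, and pool for paired-end short-read sequencing.
7. Trim adapters, align with a conversion-aware aligner and remove duplicates.
8. Confirm that lambda reads as almost entirely unmethylated, since incomplete deamination inflates methylation. The pUC19 CpGs should read as almost entirely methylated, which shows that protection worked.

Process young and old samples together so that age is not confounded with batch. Then compare methylation at adequately covered CpGs or regions, treating each fish as a biological replicate.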